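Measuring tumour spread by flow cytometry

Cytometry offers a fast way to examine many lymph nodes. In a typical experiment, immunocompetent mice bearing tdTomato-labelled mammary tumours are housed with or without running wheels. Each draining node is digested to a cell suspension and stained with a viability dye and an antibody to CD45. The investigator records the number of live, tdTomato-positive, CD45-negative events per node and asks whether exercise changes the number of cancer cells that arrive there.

A cell can carry a fluorescent protein that it never made. In immunocompetent mice, follicular dendritic cells accumulate tdTomato from the tumour, apparently as immune complexes, irrespective of metastasis. Because they are CD45-negative, they can enter the tumour gate and narrow the apparent difference between groups. Digestion also destroys the architecture that would identify them.

The comparison should therefore rest on intact nodes, harvested at equivalent primary sizes to separate dissemination from growth. Fix them, cryosection at least three separated depths, and stain with DAPI, CD21/35 and IgD. Above all, discount reporter that follows CD21/35-bright networks in IgD-defined follicles. Adjacent CD169 and LYVE-1 stains help to exclude macrophage uptake and lymphatics.

A blinded observer then counts intact, nucleated, reporter-filled cells without these markers, resolving follicular candidates by confocal z-stack. Incidence follows from a predefined cutoff, and percentage burden is 100 × summed confirmed tumour area / summed node area.

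The evidence covers only one tumour model. Nodes draining a poorly metastatic labelled line let investigators check for transfer in their own system.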